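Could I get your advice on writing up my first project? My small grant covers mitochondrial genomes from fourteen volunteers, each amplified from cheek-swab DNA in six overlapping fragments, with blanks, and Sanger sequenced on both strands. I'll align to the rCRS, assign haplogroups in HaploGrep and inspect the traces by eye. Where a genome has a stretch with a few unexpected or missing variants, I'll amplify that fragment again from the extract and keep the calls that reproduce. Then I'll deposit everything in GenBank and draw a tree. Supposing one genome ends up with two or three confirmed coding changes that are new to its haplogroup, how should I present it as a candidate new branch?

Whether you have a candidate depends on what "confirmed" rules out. Imagine that tubes had been mixed up, and ask whether your check could still pass. If the odd fragment came from someone else, repeating it would correct the error. If it came from the right volunteer and the other five did not, repeating it would give the same calls. HaploGrep would follow the majority, and your tree would show two people's DNA as a new branch. That is the less likely mix-up, but it produces just the result you hope to publish, especially when the changes cluster in one fragment or expected markers are missing there.

For any candidate, I would return to the original extract and read lineage-defining sites in fresh amplifications of every fragment. Reusing the old PCR products would preserve a swap. Should the background change, resequence the genome and assign it again before submitting to GenBank. Should all six agree with the first assembly and fit one lineage, present the changes as verified private variants that might define a branch if unrelated people share them.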